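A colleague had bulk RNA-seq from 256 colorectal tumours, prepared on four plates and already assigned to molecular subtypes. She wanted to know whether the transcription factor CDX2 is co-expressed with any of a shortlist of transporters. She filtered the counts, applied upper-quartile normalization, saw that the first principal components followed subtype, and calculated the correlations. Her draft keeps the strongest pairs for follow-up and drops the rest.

Review: Both the kept and the dropped pairs need another look. Upper-quartile normalization gives all genes in a tumour the same divisor, although many do not grow in proportion to library size. Those genes retain or acquire a trend that the leading components can miss. Matching trends inflate a correlation, and opposing trends can cancel a true one.

She should correlate each normalized gene with the log total of filtered raw counts, using Spearman's coefficient. Chance puts about 5% outside ±2/√256, or ±0.125. If she finds about that many, and her shortlist shows no trend, the normalization can stay.

A clear excess calls for gene-wise correction, such as RUV-III. Within each subtype and plate holding at least 12 tumours, she should average log raw counts over the three deepest and the three shallowest libraries, and centre each pair. Their top k right singular vectors form α. Regressing each tumour's centred control genes, initially housekeeping genes, on the matching columns of α gives W. She then correlates log counts minus Wα, using the smallest k that removes the trends and preserves subtypes.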